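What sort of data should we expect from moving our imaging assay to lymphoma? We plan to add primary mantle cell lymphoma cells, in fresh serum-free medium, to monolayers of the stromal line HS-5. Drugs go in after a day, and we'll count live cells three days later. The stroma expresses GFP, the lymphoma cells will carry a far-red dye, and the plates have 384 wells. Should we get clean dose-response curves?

Best answer: Confusing the two cell types is the usual fear, but your separate labels deal with that.

What catches my attention is that suspended cells and unused medium will arrive together on a feeder sheet whose flatness makes counting possible. In at least one such system, the sheet sometimes opens up and contracts into mixed aggregates, which defeat segmentation. Its cause is unknown, so nobody can say how widely it applies.

If HS-5 responds to lymphoma cells in that way, you'd get good curves from some thaws, and low stromal counts with scattered replicates from others. You might mistake the unreliable potencies for differences between patients. For your pairing this is only a suspicion, although one clean pilot wouldn't dismiss it.

The known case is primary leukemia cells in fresh serum-free medium detaching mesenchymal stroma. There, stroma-conditioned medium appears to reduce detachment without evidently changing drug responses. To test it, rinse spare HS-5 dishes at 70% confluence and give them screening medium for three days. Centrifuge it and use it immediately. Split several samples between this and fresh medium, adding 15 µL of suspension to the 30 µL already in each well, a reasonable but untested scale. Inspect before dosing and at readout. Adopt conditioned medium if it gives fewer holes and if, where both layers hold, viability and potency agree as closely as independent repeats.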